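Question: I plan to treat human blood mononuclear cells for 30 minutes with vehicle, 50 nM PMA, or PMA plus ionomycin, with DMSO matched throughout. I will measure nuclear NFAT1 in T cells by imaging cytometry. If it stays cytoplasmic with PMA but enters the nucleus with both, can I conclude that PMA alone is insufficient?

Best answer: Solvent effects are covered by your matched DMSO. Expecting an early event to share the requirements of full activation is often risky, because one stimulus may have its own route to that event. PMA alone at your dose and time activates NF-κB in essentially all T and B cells, though not robustly in monocytes, probably because protein kinase C drives IκB kinase.

For your readout, that route is absent. NFAT1 enters the nucleus after dephosphorylation by calcineurin, which needs a calcium rise that ionomycin provides and PMA does not. So yes, the ordinary reading holds. Run your three tubes, and if they come out that way, report that PMA alone is insufficient for NFAT1 entry.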